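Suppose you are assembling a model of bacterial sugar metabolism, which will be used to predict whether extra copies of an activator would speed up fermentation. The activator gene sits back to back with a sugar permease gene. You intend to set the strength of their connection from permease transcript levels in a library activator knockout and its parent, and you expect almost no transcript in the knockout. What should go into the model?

**1. Most people would enter the parent-to-mutant expression ratio. Why is that premature?**

A regulator deletion can also remove its neighbor's promoter and opening codons, an overlap known from the E. coli Keio yqhC strain. Here, such damage would very likely silence the permease by itself. Every replicate would suggest strong activation, and the model could predict gains from an irrelevant protein.

**2. What must you establish first?**

Establish exactly which DNA is absent. Locate the construction primers' homology arms on the parent genome, or sequence both cassette junctions. Look on both strands of the replaced stretch for neighboring coding sequence, promoters, ribosome binding sites and regulator binding sites.

**3. Suppose the permease promoter is gone. How do you obtain a usable value?**

Label that strain a combined disruption. Make a smaller deletion within the activator gene, preserving the intergenic region, and sequence its junctions. Measure it beside the original mutant, the parent, a permease knockout and an unrelated knockout sharing the cassette. Confirm with an activator-only plasmid, which should rescue the clean mutant. Fit the connection from the rebuilt strain, and leave the library ratio out.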